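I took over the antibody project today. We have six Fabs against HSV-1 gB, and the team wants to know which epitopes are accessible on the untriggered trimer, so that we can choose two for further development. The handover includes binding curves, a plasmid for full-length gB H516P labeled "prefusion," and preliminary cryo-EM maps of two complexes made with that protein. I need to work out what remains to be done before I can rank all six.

The routine move would be to map the other four Fabs on the same mutant, but then I would be measuring access to an already opened trimer. H516P disfavors a straight central helix, and closed gB depends on one just as postfusion gB does. What accumulates is the primed intermediate, with splayed helices and domain II shifted down almost two turns. An epitope exposed there could be buried at rest.

So my first job is to replace the antigen. I'll put unmutated residues 31–904 after a signal peptide and an N-terminal affinity tag, express them in human suspension cells, and use DDM/CHS at pH 8 for extraction. I can expect closed trimers to outnumber everything else by about four to one. I won't shorten the construct, because the tether around 90–105 connects the protomers and the membrane-proximal region secures the fusion loops.

Next I'll image it without Fab. That ratio has little independent support, so I want my own baseline, bearing in mind that clumped postfusion protein may go uncounted. I'll split the prefusion-looking particles by 3D classification. Straight, bundled helices and a shut apex mean closed, whereas kinked tips, a split apex, and a blurred tether mean primed.

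Then I'll repeat the imaging and counting with each Fab, including the two already mapped, and note which states carry it.

For binding curves I need a single conformation, so I'll make S392C/A527C with no proline. It joins two positions that are adjacent only before opening. Q532C won't do as the partner, because the loop moves toward it during priming. I'll verify the mutant against a wild-type structure, preferably virion-derived, and judge any epitope near the distorted 392 loop on wild type.

Only then will I rank the Fabs by access to closed gB. I won't claim that this identifies the better immunogen, as that remains unknown for these two states.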